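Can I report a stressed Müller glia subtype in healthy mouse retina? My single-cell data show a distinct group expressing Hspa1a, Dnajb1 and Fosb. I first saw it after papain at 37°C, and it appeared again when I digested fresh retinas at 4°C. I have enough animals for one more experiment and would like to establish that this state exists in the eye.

For now, report its origin as unresolved. Cells can mount a heat shock response during cold digestion and add cold-specific transcripts, so both protocols could have generated your group. Evidence for this is limited to one system, but you can check retina yourself.

1. Dissociate replicate retinas for about 30 minutes with 10 mM 4-thiouridine, away from light. Avoid long incubations at this dose.
2. Run unlabeled samples to measure background, and lower the dose if labeling shifts expression.
3. If you can, label intact mice equally long and homogenize their retinas directly. Genes highly labeled there too may simply be replaced rapidly.
4. Fix the suspensions in 80% methanol, alkylate overnight at room temperature with 10 mM iodoacetamide, and quench with DTT before making libraries.
5. Drop molecules with at least two T-to-C conversions at base quality 20 or above. Rebuild the matrix, cluster exactly as before, and try other thresholds.

A subtype that disappears, with markers labeled mainly during digestion, was probably made at the bench. One that survives is more credible, though some new molecules escape labeling and earlier dissection stress goes unrecorded.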